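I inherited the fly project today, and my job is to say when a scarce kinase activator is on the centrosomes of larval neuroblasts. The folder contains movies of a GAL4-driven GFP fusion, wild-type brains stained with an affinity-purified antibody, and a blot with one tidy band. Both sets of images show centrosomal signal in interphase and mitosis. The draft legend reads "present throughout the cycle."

Would I get these pictures if the activator only visited briefly? I could. GAL4 might supply enough excess to keep it there, and the antibody might also see a permanent protein of matching size. Two unrelated errors would look like confirmation, so I will hold that legend back.

I need mNeonGreen inserted at the native locus, checked by PCR, in flies that develop and divide normally. Then I will film neuroblasts with red tubulin and mark arrival and departure. If I can barely see it, I will add a second mNeonGreen rather than a driver.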